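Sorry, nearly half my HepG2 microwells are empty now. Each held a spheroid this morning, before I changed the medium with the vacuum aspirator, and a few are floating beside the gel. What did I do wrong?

Most likely the medium change washed them out, which is a very common accident. Spheroids don't attach to agarose, so vacuum suction or a quick refill easily lifts them. The floaters were dislodged, and the other missing ones probably went into the trap.

Those still seated should be usable. Photograph the gel today, note which microwells hold exactly one spheroid, and exclude doubles, since they'll fuse. Remove the floaters with a wide-bore tip rinsed in medium. Intact ones can serve for pooled endpoints or practice, but leave them out of individual growth curves.

For the next change:

1. Remove medium by hand with a P200 or P1000. Put the tip against the plastic wall, outside the gel and away from the microwells, and draw slowly.
2. Change only half, every two to three days, keeping the microwells covered. A liquid surface passing over them can pull spheroids out. If your gel has a raised seeding chamber, leave the medium inside it alone.
3. Add warm medium down the wall over 10 to 15 seconds, never directly above the array. Refilling can displace as many as aspirating.
4. Carry the plate level and set it down gently. Check that the gel isn't lifting or sliding, since that can also tip them out.

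On the first try, count occupied microwells in one gel before removal, after removal and after refilling. That shows which step, if any, still loses them. If you need a nearly complete exchange for a treatment, three or four successive half changes replace about 88 to 94% of the medium.

If they still escape with gentle pipetting, use deeper microwells or grow one spheroid per well in a round-bottom ultra-low attachment plate. And if the remaining half won't cover your experiment, reseed today with a spare gel, as HepG2 usually need about three days to form compact spheroids.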